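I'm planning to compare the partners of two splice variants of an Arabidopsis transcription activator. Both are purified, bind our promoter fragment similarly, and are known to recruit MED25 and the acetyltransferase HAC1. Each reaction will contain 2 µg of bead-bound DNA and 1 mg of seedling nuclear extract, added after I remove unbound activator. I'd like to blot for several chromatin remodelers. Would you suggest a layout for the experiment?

Find a separate input for each variant by titrating MED25 recovery through the finished protocol. Equal loading can mislead because recruitment may crest and then fall while DNA is still available, even though you discard unbound activator. Variants that bind alike can crest several-fold apart. Whether plant factors behave this way is uncertain, and your curves will tell you.

Hold DNA, extract, volume, timing and washes constant. Test zero, 0.06, 0.125, 0.25, 0.5, 1, 2 and 4 µg, going further if the lowest or highest dose works best. Probe for MED25, HAC1, an epitope common to both variants, and a protein that binds the beads regardless of activator. Keep the lowest dose that brings background-corrected MED25 close to its maximum, and verify good HAC1 recovery there.

Then run three independent pulldowns at those doses, comparing variants on one gel. Give each remodeler's absolute signal alongside (signal − zero-activator signal) / activator left after washing. This ratio does not measure affinity, so describe it as recruitment, and confirm differences at flanking doses and in seedlings.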